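How much can happen before the first sample? When certain oily drug formulations are digested in vitro, most of the drug leaves the aqueous phase within minutes. Some returns during the next hour, and an analyst who waits until then never learns how far the concentration fell.

A geneticist who switches off a vital gene in developing mouse sperm faces a slower version. Cells lacking the protein appear within days but soon die, so late tissue suggests that the switch hardly worked. Both investigators overlook a temporary state.

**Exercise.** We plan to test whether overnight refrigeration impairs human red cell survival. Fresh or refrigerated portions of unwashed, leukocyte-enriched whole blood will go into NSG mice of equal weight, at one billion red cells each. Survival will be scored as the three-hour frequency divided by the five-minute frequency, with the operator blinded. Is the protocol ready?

**Solution.** Nothing is measured between the intervention and the reference reading. A rapid, reversible change could develop in that gap and be mistaken for the starting condition.

Circulating human cells correspond to the aqueous drug, and their early disappearance is the overlooked state. Here, however, the sample can land inside that state, so we need a reference that predates it. Otherwise, if refrigeration deepens the early loss, it will shrink the denominator and could appear harmless or beneficial.

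The protocol needs revision. Human cells are already partly out of circulation at five minutes, probably sequestered. This product rebounds from that trough, so scores above 100% are likely at 2–4 hours.

Since the question concerns red cell quality, use leukoreduced packed cells, which decline without rebound. Fix the baseline at 2–3 minutes and include about 20 µl of washed fluorescent mouse red cells. Capture the early loss by reporting each blood sample's human-to-tracer ratio as a fraction of the injected ratio.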